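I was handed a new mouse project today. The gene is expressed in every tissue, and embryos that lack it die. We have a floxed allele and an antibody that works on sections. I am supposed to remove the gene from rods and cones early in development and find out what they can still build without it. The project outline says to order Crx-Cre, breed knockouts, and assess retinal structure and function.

The outline says "Crx-Cre" without specifying a construct, and for a gene that every tissue needs, that omission could decide my answer. The 12-kb promoter version also acts in the retinal pigment epithelium (RPE) and parts of the brain. I could end up with stunted, dying pups and whorled retinas, then wrongly claim that photoreceptors need this gene for lamination. With the 219-kb BAC-Crx-Cre, growth and layering can remain normal while a real failure to make outer segments still shows. Electroretinograms could be terrible either way, so they would never alert me.

I will therefore ask for the BAC line by name and get the construct confirmed in writing. My first cross will be to a tdTomato reporter, where I want red photoreceptors against unlabeled RPE. Bipolar cells express Crx, so I need to inspect them too. Healthy heterozygotes would prove nothing, since one working copy could conceal deletion in the wrong place.

Next I will put Cre-positive flox/+ mice with flox/flox mates. Assuming no linkage, I should average two knockouts and two Cre-negative flox/flox controls per eight pups. Fertile knockouts bred to flox/flox mice would raise that to half of each.

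I will use the antibody on sections, because the inner retina could make a blot look unchanged. On postnatal day 9, I need histology for lamination and electron microscopy for basal bodies, connecting cilia, and the first discs. Recordings follow around day 15, with more histology around day 17. By four weeks, a flat trace might only mean that the cells are gone.

If I see whorls, small pups, or misaligned teeth, I will look for deletion beyond the neural retina. If everything looks normal, I will consider a compensating paralog. I should also word things cautiously. The driver evidence covers a single gene pair, and RPE loss is only a plausible explanation for whorls, with Cre timing and efficiency still possible contributors.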